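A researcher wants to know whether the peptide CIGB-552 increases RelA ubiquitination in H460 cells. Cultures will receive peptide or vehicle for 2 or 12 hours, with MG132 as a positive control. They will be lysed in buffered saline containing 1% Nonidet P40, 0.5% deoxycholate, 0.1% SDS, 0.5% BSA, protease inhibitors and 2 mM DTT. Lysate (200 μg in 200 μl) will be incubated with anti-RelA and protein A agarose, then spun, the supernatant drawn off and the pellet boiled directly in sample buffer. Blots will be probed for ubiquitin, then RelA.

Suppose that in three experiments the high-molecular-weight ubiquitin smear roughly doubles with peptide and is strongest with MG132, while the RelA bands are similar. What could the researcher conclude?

An anti-ubiquitin blot detects ubiquitin on any protein in the lane, so the smear represents RelA only if other conjugates have been removed. As described, the beads are spun once and boiled without washing. The pellet therefore retains lysate between and within the beads, along with anything loosely adsorbed. The detergents and BSA reduce sticking, but cannot remove trapped liquid.

The amount matters. A typical pellet might retain roughly 10–20 μl of the 200 μl, or 5–10% of the lysate. That is about 10–20 μg on the stated loading, comparable to an ordinary input lane and enough to give a clear ubiquitin smear. Ubiquitinated RelA is a small fraction of one modestly abundant protein, so even complete capture would probably contribute much less signal than this carryover.

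If RelA ubiquitination did not change at all, a peptide that doubled total ubiquitin conjugates through stress or reduced degradation would give exactly the stated result. MG132 would give the strongest smear because it causes conjugates to accumulate throughout the cell, and the RelA bands would be similar because capture was similar. Neither observation establishes specificity, and the carryover would recur in every experiment. Ubiquitinated binding partners of RelA could also contribute, since this buffer is not fully denaturing, although that is a smaller concern.

The researcher could conclude only that the peptide increases ubiquitinated material in the pellet, most likely reflecting bulk conjugates. Increased RelA ubiquitination remains possible but has not been shown. The experiment should be repeated with lysis in hot 1% SDS, tenfold dilution before immunoprecipitation and four or five stringent washes, using N-ethylmaleimide in place of DTT to preserve the chains. Input and control IgG lanes are needed for each treatment. A peptide-dependent smear above 65 kDa that survives this and is absent with control IgG would support the claim.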